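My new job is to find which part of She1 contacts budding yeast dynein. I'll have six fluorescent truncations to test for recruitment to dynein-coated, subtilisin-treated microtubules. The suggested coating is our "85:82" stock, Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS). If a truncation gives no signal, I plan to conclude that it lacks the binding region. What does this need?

Recruitment depends on dynein's state as well as on She1. Four residues beyond the true 85:82 boundary make our stock's stalk register the weak 89:82. Compared with Dyn1 3097–3220 grafted onto SRS's own coiled coil, it binds microtubules about ninefold more weakly and recruits less She1 even at matched coverage. I could therefore discard a truncation that still binds.

If the native stalk matters later, I'll use 3019–3309, cross-linked through K3077C/A3250C, without reductant. I'll do the mapping on the graft, with full-length She1 as my positive control.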